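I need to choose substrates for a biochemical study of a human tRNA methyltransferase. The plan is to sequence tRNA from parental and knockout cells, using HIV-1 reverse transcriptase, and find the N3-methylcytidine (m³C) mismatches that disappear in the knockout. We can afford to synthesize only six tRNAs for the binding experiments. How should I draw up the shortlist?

Your shortlist can contain only sites that you detect well in the parental cells, so settle the cDNA reaction first. Stops remove informative reads and could push a scarce substrate below your coverage threshold. The HIV reaction stops more than ProtoScript II in one synthetic m³C context, and ProtoScript II recovers nearly the full set of established human tRNA sites.

Use it for both lines, in the buffer provided, with 1 mM dNTPs, 10 mM DTT and RNase inhibitor at 42 °C for an hour. Before that step, spike in synthetic m³C RNA, ligate the 3′ adapter, and expose two-thirds of each sample to AlkB D135S for two hours at 25 °C, leaving untreated replicates. Add the second adapter to the finished cDNA.

Score non-C calls over coverage. After checking background, start with parental sites having at least 20 reads and 20% mutation, of which AlkB removes half or more. Require adequate knockout coverage too, so that missing reads cannot pass for missing methylation. Order the six qualifying tRNAs whose signal disappears most completely and consistently in the knockout.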